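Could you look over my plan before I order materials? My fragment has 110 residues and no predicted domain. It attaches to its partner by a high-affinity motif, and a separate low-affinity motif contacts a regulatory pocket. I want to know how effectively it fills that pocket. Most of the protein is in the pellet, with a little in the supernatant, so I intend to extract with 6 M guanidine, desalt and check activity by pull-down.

Start with that small soluble fraction. Even without a domain, your fragment may have local structure that lets both motifs bind at once, and desalting may not restore it. The anchor would still give you a convincing pull-down.

1. Make a native reference batch by cold lysozyme lysis, avoiding denaturants and heat throughout. Prepare a weak-motif deletion and an anchor mutant likewise.
2. Measure overall affinity at equilibrium in solution, since washing exaggerates differences in dissociation rate.
3. Calibrate a fluorescent pocket-specific probe against each partner batch, then titrate in your fragment and fit a competition constant from the polarization. Good cooperation puts this near the overall dissociation constant, and the deletion should bind less tightly.
4. If you need the pellet for yield, accept that material only if it competes like the reference. Check its intact mass too, because a clipped motif can mimic conformational damage.

Step 4 matters most, as pocket competition can suffer far more than overall binding. How widely this happens is unknown, so let that comparison decide for your fragment.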